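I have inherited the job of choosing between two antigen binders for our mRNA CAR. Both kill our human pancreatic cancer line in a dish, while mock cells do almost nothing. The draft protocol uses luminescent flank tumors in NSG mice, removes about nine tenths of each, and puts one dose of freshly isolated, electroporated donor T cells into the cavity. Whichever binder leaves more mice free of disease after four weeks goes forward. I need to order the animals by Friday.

Before ranking binders, I need to ask what the cells would do with no binder. They will vastly outnumber the remaining cancer cells and may be alloreactive. The mechanism is unsettled, but unexpanded mock cells can eliminate most or all such remnants in about three weeks. The dish assay gives me no assurance against that.

I should therefore plan on 85–90% mock remission. With remission rates p₁ and p₂, I would need 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm for 80% power at two-sided 5% significance. That is about 140 just to separate 95% from 85%. With ordinary group sizes, I could be picking our winner by chance.

The useful information should come earlier, since transient CAR activity falls around days 2–8 and background regression begins near the end of that span. My primary endpoint will be early change in log bioluminescence. I will image after surgery and on days 2, 4, 6 and 8, comparing each binder with same-donor mock cells and with the other binder. Four-week remission becomes secondary.

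I will also propose about five days of expansion, which should reduce both background cures and the graft-versus-host disease that can kill responders.

Can I trust that window here? Its support is slim, comes from glioblastoma, and involves two doses of expanded cells. Friday's order will therefore cover a pilot of each donor with our final regimen. I need the duration of CAR expression, the onset of mock regression, and σ, the standard deviation of the log change. Then I can fix the window and order 16(σ/Δ)² + 1 mice per arm, with Δ the smallest binder difference worth acting on.

I will set a postoperative imaging cutoff too, because slipping from 90% to 75% removal could mean progression everywhere. Finally, I need saline and irrelevant-CAR arms. A binder advances only if it separates early from both T cell controls.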